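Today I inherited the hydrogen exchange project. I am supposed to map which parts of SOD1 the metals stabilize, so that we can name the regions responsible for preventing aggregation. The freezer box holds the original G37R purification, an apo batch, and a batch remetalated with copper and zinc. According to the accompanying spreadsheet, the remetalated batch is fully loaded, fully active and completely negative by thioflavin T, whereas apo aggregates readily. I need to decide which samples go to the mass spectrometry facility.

A spreadsheet like this can come about in two ways. Bound metals may suppress aggregation, or the copper treatment may also have oxidized free cysteines and left a chemically different protein. Loading and activity would look the same either way. If I simply subtract one exchange map from the other, I could assign the effects of permanent damage to metal binding.

That makes the original purification my most valuable tube, because its metals went in inside cells. I'll reserve it and measure its occupancy, which may well be low for copper.

Next I need thiol counts on all three batches. I'll use 0.5 mg/ml protein, 3 mM freshly dissolved 5 kDa maleimide-PEG and 1% SDS at pH 7, hold at 37 °C for three hours, and run SDS-PAGE. Bands climb with each cysteine labeled. Since buried ones can be missed, I'll read everything relative to the original, with a variant lacking free cysteines as the negative control.

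If the remetalated batch has lost labeling, I'll request intact masses and look for +32 or +48 Da. I'll also reduce some, clear out the reductant and see whether labeling recovers.

Then comes the aggregation control. Does the remetalated batch stay flat where the original aggregates? I'll shake both with a Teflon bead at 37 °C in 1 M guanidine at pH 3, continuing well past the usual lag of 10 to 35 hours. I'll take the metals back out of another aliquot too, since an effect of binding ought to leave with them.

If thiols are retained and aggregation returns, I can send apo and remetalated samples. Any other outcome means sending apo and original, with occupancy stated beside the map.

Even then, I shouldn't claim that oxidation caused the block. That link is correlational, and the batches probably differ in copper as well. For now my record will say that the remetalated preparation showed no thioflavin T increase over the period tested, with binding and modification not yet distinguished.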